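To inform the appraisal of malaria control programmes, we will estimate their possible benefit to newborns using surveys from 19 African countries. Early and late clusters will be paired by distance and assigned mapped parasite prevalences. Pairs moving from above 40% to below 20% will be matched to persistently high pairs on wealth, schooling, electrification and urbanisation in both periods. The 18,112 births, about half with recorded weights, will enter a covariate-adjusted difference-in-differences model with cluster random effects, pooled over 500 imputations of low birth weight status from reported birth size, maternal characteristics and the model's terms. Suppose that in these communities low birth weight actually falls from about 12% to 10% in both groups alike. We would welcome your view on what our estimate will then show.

If I imagine this study reporting a false benefit despite excellent matching, I look first at the missing weights, because balance checks cannot see them. Weighed babies are more often born in facilities to better-off mothers, and unweighed babies may be lighter even after adjustment. But a constant bias cancels in a difference-in-differences, as does one that changes equally in both groups. To create an effect, the error must change differently where malaria declined.

That could happen if weighing expanded faster in those places, but how much would it matter? As a rough illustration, suppose imputation understates risk among unweighed babies by three percentage points, and the weighed share grows by ten points more in one group. The resulting bias is only about 0.3 points. Matching on development in both periods limits such divergence, and reported birth size supplies information about the unweighed babies themselves. A spurious effect of two points would require far larger differences than I have reason to expect.

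I also wonder whether the imputation could manufacture or distort a contrast. It includes the analysis model's terms, so it carries forward the group-by-period pattern in the observed data without imposing one. Here there is no true pattern to carry. The 500 imputations make the pooling stable, although they cannot recover all the information in the missing weights.

I therefore expect an estimate near zero, with a confidence interval that most likely includes zero. Both groups fall by two points, and that shared improvement goes into the period term. With about 9,000 recorded weights across four cells, I get a rough standard error of 1 to 1.5 points, or a 95% interval of about two to three points either side. That would correctly show no additional improvement where malaria declined, while being too imprecise to exclude a modest benefit.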